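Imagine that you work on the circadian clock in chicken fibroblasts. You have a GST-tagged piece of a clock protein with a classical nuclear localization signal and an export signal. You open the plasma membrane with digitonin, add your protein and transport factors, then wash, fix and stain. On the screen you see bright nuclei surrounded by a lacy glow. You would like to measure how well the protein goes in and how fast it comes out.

It is tempting to call that glow exported protein. But the plasma membrane is open, and you washed the cells. What remains may simply be stuck to cytoplasmic remnants, where it both imitates export and drags down your import ratio.

The remedy is 0.01% Triton X-100 in the transport mix. Many of you will predict leaky nuclei and reach for 0.1% BSA. Think about the dose, though. A quarter of a percent opens nuclei, while a hundredth of a percent can leave them excluding antibodies and concentrating cargo for an hour. It can also clear background a little better than a full 1% BSA. So keep the detergent, and check your prediction.

First, permeabilize and wash as usual. Second, combine 1 µM cargo, 1 µM importin β1, 1 µM NTF2, 2 µM Ran and an energy-regenerating system, adding importin α for this classical signal. Pipette the Triton from an intermediate dilution so that the dose is accurate. Third, incubate for sixty minutes at room temperature, wash and fix.

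For export, wash the loaded cells but leave them unfixed. Give them 0.1 µM CRM1, 1 µM Ran, 1 µM RanBP1, energy and the same Triton concentration, and fix at intervals. Measure thirty or more cells per condition, using nucleus over cytoplasm for import and nuclear cargo over DNA stain for export.

Now, this rests on slim, qualitative evidence, and chicken cells may differ. Process and image no blocker, 1% BSA and Triton alike. After the full incubation, apply an antibody that recognizes chicken PARP, leaving detergent out of the staining. You want dark nuclei, with bright ones in a 0.25% control. Antibodies are roughly 150 kDa, so try a dextran of your cargo's size as well. Show that entry needs receptors and energy, and that cargo stays put without export factors.

Take the cleanest condition that passes. If nuclei leak, use less Triton or the 1% BSA, and recheck whenever you go warmer or longer. Leave detergent out if background is already negligible, or if your subject is membrane proteins or passive permeability.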